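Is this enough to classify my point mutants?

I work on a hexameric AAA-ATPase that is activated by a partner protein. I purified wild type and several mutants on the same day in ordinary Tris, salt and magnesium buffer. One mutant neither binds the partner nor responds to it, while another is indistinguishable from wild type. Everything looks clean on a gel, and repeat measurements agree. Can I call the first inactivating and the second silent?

First, purify wild type and every mutant both with and without ADP. Split each batch of cells before lysis, and give one half 1 mM ADP in all buffers, right through size exclusion. The other half gets identical buffers, with the same magnesium, but no added nucleotide.

This matters because mutants respond unequally to being purified without nucleotide. Your "inactivating" mutant might bind after purification with ADP, and your "silent" one might turn out to have abnormal basal activity. Repeating assays on the existing stocks cannot reveal that. Nor is a quick ATP preincubation a substitute, as the differences can survive it.

Once you have the pairs, do the following:

- Write down the yields. Be suspicious of a poor yield that ADP rescues, but test the good producers too.
- Use Bradford for concentration, because ADP inflates UV absorbance.
- Match final ADP in all assays. Carryover is the buffer concentration over the dilution factor, so diluting 1 mM fortyfold leaves 25 µM.
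- Get specific activities with no partner and with saturating partner. Show both beside the fold stimulation, which can fall merely because the basal rate rose.
- Run binding on both preparations, with equal ATP in sample and running buffer. Look at dissociation, since failure to release can accompany failure to be stimulated.
- Replicate with fresh preparations, always comparing against wild type made the same way.

If a defect appears both ways, you have much firmer grounds to blame the mutation. If binding appears only in the ADP preparation, say that the mutant "did not bind when purified without nucleotide" and show both outcomes. Check cells too, since growth despite the apparent loss of an essential interaction should make you doubt the preparation. Any mechanistic claim needs folding, assembly and bound-nucleotide measurements.

Don't simply switch everything to ADP, though. It can reduce yield and binding signal, and it is unclear which preparation is closer to the cellular protein. The evidence covers just one enzyme at one ADP level, so try a pilot, especially if yours copurifies with ADP.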